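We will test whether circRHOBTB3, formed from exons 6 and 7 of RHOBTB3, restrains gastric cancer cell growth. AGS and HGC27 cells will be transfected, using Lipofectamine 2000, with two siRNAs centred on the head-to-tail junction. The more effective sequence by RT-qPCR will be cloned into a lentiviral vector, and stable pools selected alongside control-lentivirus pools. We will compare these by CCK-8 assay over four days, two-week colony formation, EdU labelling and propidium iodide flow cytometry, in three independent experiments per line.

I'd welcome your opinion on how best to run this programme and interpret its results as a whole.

I start from what RNA interference needs, having been developed on linear messages: an accessible cytoplasmic target with a distinctive sequence. Exonic circles are usually cytoplasmic, and Argonaute cuts internally, so having no ends is no obstacle.

Could linear RHOBTB3 fall too? A centred guide matches only about ten consecutive bases at either exon end, well short of what efficient cleavage needs. Substantial depletion is therefore unlikely, though I'd confirm that in the stable pools with primers outside exons 6 and 7, since hairpin processing can shift the guide.

The junction also leaves little choice of sequence, and all four assays will inherit one hairpin's off-target effects. Their agreement can't exclude those, so I'd repeat a key assay with the second siRNA and, ideally, rescue with a knockdown-resistant circle.

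I'd run the programme as planned, using early-passage pools and checking that knockdown lasts through colony formation. If the circle restrains growth, I'd expect faster CCK-8 increases, more colonies and more EdU-positive cells, probably with a smaller G1 fraction. That pattern in both lines, with linear RHOBTB3 preserved and the second sequence agreeing, would support circRHOBTB3 restraining proliferation in culture.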